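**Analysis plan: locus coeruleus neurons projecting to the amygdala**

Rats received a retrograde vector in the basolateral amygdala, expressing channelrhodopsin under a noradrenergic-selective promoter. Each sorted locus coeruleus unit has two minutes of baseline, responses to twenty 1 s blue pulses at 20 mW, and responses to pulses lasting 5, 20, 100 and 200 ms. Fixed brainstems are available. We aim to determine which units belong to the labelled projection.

These responses arise as photocurrent charges a slow membrane towards threshold. Weakly expressing cells fire late and irregularly, so timing largely reflects current size. Because noradrenergic activation appears to inhibit untransduced neighbours, late excitation is probably still direct. Requiring short-pulse locking would sacrifice perhaps a third to a half of excited units.

We will therefore classify on the 1 s pulses. A unit will be tagged if its counts consistently exceed those of the preceding second (paired permutation test, p < 0.01) and its evoked and spontaneous waveforms agree. Latency, jitter and spike probability will be reported without altering any label.

Unaffected or inhibited units with responsive neighbours will be untagged, which does not exclude an amygdala projection. Ambiguous status will require poor isolation, inconsistent responses or doubtful illumination.

Support for this rule is limited and varies between laboratories. We will verify confinement to dopamine β-hydroxylase-positive cells, reverting to strict timing otherwise, and check the rule in follow-up recordings with opsin-free controls and collision tests.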